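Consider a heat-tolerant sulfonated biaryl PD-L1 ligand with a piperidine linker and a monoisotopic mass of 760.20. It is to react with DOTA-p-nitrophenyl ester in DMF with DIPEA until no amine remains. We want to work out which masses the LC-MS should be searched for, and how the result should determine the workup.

Attaching DOTA adds 386.18, giving 1146.38. In practice, the conjugate can also carry one to three p-nitrophenyl groups, each adding 121.02. The neutral masses are therefore M = 1146.38 + 121.02n, with adducts at 1267.40, 1388.42 and 1509.44. Collecting only n = 0 discards these.

Heating clears the adducts. Assuming they lose their extra groups, which is likely but unproven, each becomes product. This justifies a workable route without establishing that it beats immediate purification.

Accordingly, when adducts appear, stir at 70 °C for 3 hours before concentrating or acidifying, check for growth at 1146.38, and purify by HPLC.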